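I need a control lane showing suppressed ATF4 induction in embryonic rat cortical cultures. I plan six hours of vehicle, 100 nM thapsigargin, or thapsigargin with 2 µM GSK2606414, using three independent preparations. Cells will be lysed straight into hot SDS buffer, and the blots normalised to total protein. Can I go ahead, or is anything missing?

Most people would worry about losing such a short-lived protein during harvest, but direct lysis in hot SDS takes care of that.

You are also counting on an upstream inhibitor to silence one particular output. That can fail when a drug reverses only some branches of a pathway in a given cell type. ISRIB can behave this way in your system, partly restoring neuronal translation while leaving ATF4 nearly intact. The reason is unknown and reports conflict, so check that if you ever change to ISRIB.

Your compound, however, inhibits the PERK kinase itself, and the exception doesn't extend to it. At 2 µM, against 100 nM thapsigargin, GSK2606414 strongly reduces ATF4 in both the neurons and the non-neuronal cells of these cultures. A whole-culture blot is therefore suitable. Run your three conditions as written, and expect a much weaker band in the inhibitor lane.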